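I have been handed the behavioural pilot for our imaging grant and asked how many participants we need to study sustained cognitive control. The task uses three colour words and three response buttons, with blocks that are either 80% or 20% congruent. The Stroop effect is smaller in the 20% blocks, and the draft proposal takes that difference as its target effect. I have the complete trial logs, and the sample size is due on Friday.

Ordinarily I would adjust for the previous trial and power on what survives, but that misses older history. Each word retrieves its last response, even several trials back, which could produce our entire block difference.

Before exclusions, I will find each word's latest occurrence within participant and block, coding +0.5 if that response is required now and −0.5 otherwise. I will add this to the multilevel `cong * block_type` model. Labs disagree here, so I must compare estimates myself. If the interaction vanishes, this pilot supplies no control effect to power on. Any remainder could still be contingency learning.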